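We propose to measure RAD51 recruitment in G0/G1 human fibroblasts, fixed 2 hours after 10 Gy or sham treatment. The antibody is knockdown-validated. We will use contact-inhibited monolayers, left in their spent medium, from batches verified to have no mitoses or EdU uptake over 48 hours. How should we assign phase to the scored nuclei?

Review: Nonspecific staining is the obvious objection, and the antibody validation meets it. Phase will, though, be read later than the damage, which misleads whenever cells can switch phase in between. In growing cultures, cells hit in G2 or mitosis probably pass damage to their daughters and inflate the G1 count.

That requires division, and these monolayers are verified as nondividing, with no replating or fresh serum to restart them. A nucleus in G0/G1 at fixation was therefore there at irradiation, and no mitotic block is needed. Use ordinary endpoint staining: select 2N, CENP-F-negative nuclei, score about 200 per condition in each of three experiments, and report the RAD51-positive fraction after subtracting the sham value.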